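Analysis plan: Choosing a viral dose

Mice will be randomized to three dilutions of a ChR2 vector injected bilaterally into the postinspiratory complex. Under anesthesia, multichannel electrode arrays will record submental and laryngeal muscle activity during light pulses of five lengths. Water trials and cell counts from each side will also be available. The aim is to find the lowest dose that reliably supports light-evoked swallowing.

Counting every two-muscle response could make an inadequate dose look sufficient, because sparse, uneven expression can activate both groups without coordinating them. We will therefore calculate laryngeal minus submental peak time and regress burst length on pulse length per mouse and pattern. Swallows must show positive lag, near-zero slope, and activity outlasting short pulses. Paired bursts with negative lag that remain within the pulse and scale with it will be reported as atypical, separately from swallows, laryngeal activation, and nonresponses. Because supporting evidence is limited, we will check this pattern against blinded cell counts.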